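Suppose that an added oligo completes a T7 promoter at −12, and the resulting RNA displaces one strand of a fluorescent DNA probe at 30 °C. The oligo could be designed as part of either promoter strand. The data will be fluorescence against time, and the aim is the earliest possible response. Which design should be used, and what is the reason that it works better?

Signal requires displacement, and displacement requires RNA, so slower transcription postpones the signal. Sparing the template puts the nick in the non-template strand, which transcribes more slowly and roughly doubles response time. That time includes lag and displacement, so it isn't a transcription rate ratio.

Why the strand matters is unsettled. Polymerase may bind less well, or fewer complete promoters may form. The choice is the same either way.

Both curves can reach one plateau, so compare their onsets and half-times with your transcript. For speed, keep the non-template strand continuous and let the oligo complete the template.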